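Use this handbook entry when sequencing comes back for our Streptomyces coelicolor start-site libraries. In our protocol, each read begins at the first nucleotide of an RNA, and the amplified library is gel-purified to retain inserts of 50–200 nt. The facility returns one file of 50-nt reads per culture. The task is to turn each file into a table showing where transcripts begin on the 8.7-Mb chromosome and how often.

1. Search every file for our 3′ adapter and plot its position. The gel does not reliably exclude short inserts, and skipping this check can cost about half the reads at alignment.

2. Strip the adapter, log the remaining length, and align all reads end-to-end. Never clip the 5′ side, because that base is the measurement.

3. Shorten unaligned reads base by base from the 3′ side, stopping at the first exact match. This recovers starts that trimming missed. Skip it when adapter is rare and nearly everything aligns at full length.

4. Stop at 15 nt initially, and test that limit with shuffled reads. Chance matches number about 2G/4^k for genome size G and length k, or roughly 0.016 here.

5. Tabulate first bases by strand and insert length, since short and long inserts can mark different loci. List rescues lacking adapter separately, because a sequencing error can also end a match. Give each of n tied locations 1/n, and save unique-only counts too.

6. Confirm that the added reads approximate the number of mappable adapter-bearing reads and pile up at established starts, as real ends should.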